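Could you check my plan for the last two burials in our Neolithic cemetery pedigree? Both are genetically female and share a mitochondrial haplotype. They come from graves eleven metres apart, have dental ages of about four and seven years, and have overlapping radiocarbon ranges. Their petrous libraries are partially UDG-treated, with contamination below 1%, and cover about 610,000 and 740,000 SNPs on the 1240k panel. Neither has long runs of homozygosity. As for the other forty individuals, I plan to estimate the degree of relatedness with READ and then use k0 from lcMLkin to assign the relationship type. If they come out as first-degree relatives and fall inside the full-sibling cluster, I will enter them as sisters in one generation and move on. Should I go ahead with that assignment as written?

The usual worry with two first-degree females sharing a mitochondrial haplotype is that we have mistaken mother and daughter for sisters, especially since k0 can be noisy at low coverage. Here the teeth settle it. Children who died at about four and seven cannot have been mothers, and no plausible ageing error changes that.

Could they be identical twins who died at different times? We would then see about half the mismatch rate of unrelated people, and READ would call them identical. Fraternal twins would still be sisters.

Could we be promoting half-sisters, an aunt and niece, or double cousins? Those are second-degree relationships, and they would have to fool both the degree estimate and k0. With this many SNPs we should have ample overlap, and forty other individuals give us a useful baseline. The lack of long homozygous runs argues against inflation from close inbreeding, while low contamination and partial UDG treatment leave little room for a large technical shift. An intermediate case, such as one mother and two fathers who were brothers, is harder to exclude absolutely, but would tend to fall between clusters, and nothing here points to it.

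The eleven metres between graves tells us about burial practice and places no limit on kinship, and the overlapping dates are compatible with one generation.

So yes, we should go ahead as written. If they come out first-degree and inside the full-sibling cluster, we can enter them as sisters with high confidence and move on.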